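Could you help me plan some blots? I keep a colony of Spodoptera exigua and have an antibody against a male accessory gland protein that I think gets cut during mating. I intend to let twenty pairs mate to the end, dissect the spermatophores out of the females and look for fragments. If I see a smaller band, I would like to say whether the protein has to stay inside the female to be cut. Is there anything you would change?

Yes. Dissected spermatophores form against female tissues, so they cannot settle that. Gently remove each female five minutes after coupling starts, keep the male alive, and collect the spermatophore once he completes it outside her. Blot it beside virgin male accessory glands, your reference before transfer. PBP4 is still cleaved in such spermatophores, likely by a male protease, although female secretions picked up during coupling could contribute. If your protein's smaller band appears there but not in the glands, conclude that its cleavage does not need her continued presence.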